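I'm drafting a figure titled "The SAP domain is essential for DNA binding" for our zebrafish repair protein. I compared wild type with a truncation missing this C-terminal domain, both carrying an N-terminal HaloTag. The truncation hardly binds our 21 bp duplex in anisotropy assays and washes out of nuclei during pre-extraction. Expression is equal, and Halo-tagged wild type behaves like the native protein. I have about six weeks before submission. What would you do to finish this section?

Spend that time finding out whether the truncation binds without Halo, because your title depends on it. Halo might mask an additional DNA-binding patch. Wild type would still attach through SAP and pass your validation, while the truncation would lose its only remaining contact. Both of your assays use the same arrangement, so they could agree for the same wrong reason.

**In week one, inspect the sequence and clone.** Predict DNA-contacting residues throughout, including the extreme N-terminus. Design both constructs with a removable purification tag placed clear of any candidate patch.

**In weeks two and three, obtain the untagged pair.** This is the priority. After digestion, separate each protein from free tag, protease and residual fusion. Should cleavage be unworkable, prepare both with C-terminal Halo. Measure oligomeric state too, as the deletion could affect self-association.

**In week four, repeat the titrations.** Run the old and new pairs in replicate on 20, 40 and 60 bp labelled duplexes at around 1 nM, using one buffer and equal GC content. Keep all three lengths even if the first looks decisive. A short probe can conceal a real contribution from SAP, and longer ones help expose dye effects.

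For each pair and length, divide the truncation's KD by the wild-type KD. Then divide the Halo ratio by the untagged ratio. Anything further from one than replicate error allows means that Halo modifies the deletion's effect. Treat curves that never saturate as giving limits only.

**In weeks five and six, return to cells.** Repeat pre-extraction with both proteins tagged at each end in turn, or stain untagged versions with an antibody recognizing both.

Keep "essential" only if binding is absent whatever the tagging or duplex. Use "contributes to" for weakened binding, and let untagged data settle disagreements. Evidence on how common this artefact is remains thin, so your title may survive. If time runs out, describe the N-terminal Halo fusion specifically and acknowledge possible tag interference.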